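In buffer containing 0.75% CHAPS, a mild detergent, a protein domain that should withstand body temperature can be partly unfolded there. The detergent probably binds greasy surfaces exposed by unfolding. A warm storage test then starts with protein that is already compromised.

Physiologists meet something similar when they set osmolarity with sorbitol. It seems mere filler, yet it slows the contractions of isolated lymph vessels even at constant osmolarity, possibly through its metabolism. Both times, a bulk additive apparently shifts the baseline before the experiment begins.

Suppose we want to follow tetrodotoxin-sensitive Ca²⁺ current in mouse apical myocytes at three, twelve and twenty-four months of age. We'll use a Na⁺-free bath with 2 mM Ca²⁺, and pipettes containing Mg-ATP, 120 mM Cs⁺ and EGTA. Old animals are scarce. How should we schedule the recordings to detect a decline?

Our bulk additive is Cs⁺, and our vulnerable baseline is the young animals' current. Rather than altering a protein or tissue, Cs⁺ contributes a signal of its own, flowing outward through Na⁺ channels. That flow survives tetrodotoxin subtraction and can completely mask apical Ca²⁺ entry. We could spend every old mouse without a measurable starting point.

So the first booking is for changing solutions. Replace Cs⁺ with 150 mM impermeant N-methyl-D-glucamine, add 4 mM Mg-ATP and 5 mM EGTA, and adjust to pH 7.3 with HCl. Admit no K⁺ or Na⁺. Confirm inward difference currents in individual young cells, and only then interleave the ages, using this solution throughout.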